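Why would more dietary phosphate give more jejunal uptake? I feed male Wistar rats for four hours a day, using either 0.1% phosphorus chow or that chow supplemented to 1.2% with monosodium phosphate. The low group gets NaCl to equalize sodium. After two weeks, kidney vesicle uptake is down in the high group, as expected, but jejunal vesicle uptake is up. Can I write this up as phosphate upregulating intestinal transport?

Best answer: For now, call it an effect of your NaH2PO4 diet. Your supplement adds 355 mmol of phosphate per kilogram, and about 80% releases a proton at blood pH. That is roughly 280 mmol of acid which your NaCl group never gets. Rises like yours have not been reproduced with pH-matched chow.

Run three groups together: low phosphate, your present chow, and high phosphate made from mixed salts. For the last, begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Test every chow in the same water slurry procedure, and bring the blend and the low-phosphate chow to pH 7.2. The blend contributes nearly 2% potassium, so control both cations across groups. Keep your feeding window and sampling delay fixed, and measure urine pH and blood bicarbonate, since equal food pH need not mean equal acid load.

If only the acidic chow raises uptake, the formulation is implicated. If both do, phosphate is supported. Do test it, because published results are inconsistent and nobody has established that acidity causes the reversal.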